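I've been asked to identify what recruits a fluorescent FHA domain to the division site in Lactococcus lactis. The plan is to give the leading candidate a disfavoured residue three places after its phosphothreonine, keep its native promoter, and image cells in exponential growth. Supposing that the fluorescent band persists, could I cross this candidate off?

I would be treating the loss of one favoured residue as the loss of an entire interaction. Yet a partner can survive a poorer local fit, probably through contacts elsewhere or by offering more sites than its competitors. This happens with streptococcal FHA recruitment, and I should suspect it in Lactococcus. A persistent band could therefore make me discard the true target.

I can't exclude it that way, because +3 alone doesn't determine which protein holds an FHA domain. I'll change the phosphothreonine itself to alanine, checking cell shape in our medium. If the band goes, I'll model the complete phosphoprotein with the domain and look beyond the peptide groove. I'll mutate a predicted contact on the candidate, on the domain and on both, verifying phosphorylation and sensor abundance and watching for aggregates. I'll also image domains with other preferences, because if they all need this candidate, its sites may simply be the most available.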